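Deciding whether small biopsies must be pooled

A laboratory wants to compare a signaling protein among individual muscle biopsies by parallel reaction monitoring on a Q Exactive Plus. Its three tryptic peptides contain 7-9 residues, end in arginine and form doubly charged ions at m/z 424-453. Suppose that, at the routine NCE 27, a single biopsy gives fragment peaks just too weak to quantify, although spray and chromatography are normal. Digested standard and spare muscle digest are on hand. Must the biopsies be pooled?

Check the collision energy before giving up individual measurements. A quantification limit obtained at NCE 27 is a poor basis for this decision, because that setting is too high for these targets. On this instrument, such peptides usually deliver their greatest fragment signal at a direct energy of 10-12.

Modest retuning will miss the improvement. The normal conversion puts NCE 27 near 21, about twice the energy wanted, and a few units in either direction will not close the gap. The instrument's direct energy scale possibly differs from the one the conversion assumes.

Work through the following steps.

1. Put the method in direct energy mode and enter 10, the minimum.
2. Inject the standard and measure each peptide's response. A load of about 50 fmol, scored by the summed areas of the top ten fragments, is one workable choice.
3. Increase the energy by 2 for each further injection of the same amount. Stop when the response is clearly lower.
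4. Retain the best value for each peptide. A steady fall from 10 is common, and should be logged as a maximum at the instrument limit.
5. Test normalized energies in a series of their own, without converting them. Expect direct energy to win nearly every time, but accept NCE for a peptide that responds better to it.
6. Add standard to the spare muscle digest and look for interfering peaks, comparing with unspiked digest. If a cleaner fragment has to serve as quantifier, use the energy at which that fragment is strongest.
7. With the final settings, determine the quantification limit again in muscle matrix, and compare it with the amount a single biopsy supplies.

Keep the biopsies separate while this is done. Analyze them individually if they clear the new limit, and turn to pooling or enrichment only if they still fall short.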